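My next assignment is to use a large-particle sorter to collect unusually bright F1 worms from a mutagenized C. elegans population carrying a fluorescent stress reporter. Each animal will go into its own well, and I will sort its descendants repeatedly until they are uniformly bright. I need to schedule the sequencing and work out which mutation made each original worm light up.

It is tempting to wait for uniform wells and sequence whatever is homozygous. But the sorter sees only brightness, and it would collect a worm with two cooperating recessive mutations, each heterozygous, as readily as a true dominant. The finished line could be bright because one of those is now homozygous, with the other gone. The precedent for such a loss is a single isolate from an iodide survival screen, so I will treat it as possible with a reporter too.

That puts sample collection at the start of my schedule. I will split each well's first broods, freeze some and sequence the rest without backcrossing, leaving heterozygous variants on the candidate list even for lines that later breed true.

Then I need a CRISPR version of the top allele in the unmutagenized reporter strain. A real dominant should put heterozygotes inside my original gate at the same developmental stage. If only homozygotes get there, I will map the trait and screen the interval's candidates by RNAi for brightness.

I am booking sequencing for the first broods, and will sign off a single gene only after its rebuilt heterozygotes pass that gate.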